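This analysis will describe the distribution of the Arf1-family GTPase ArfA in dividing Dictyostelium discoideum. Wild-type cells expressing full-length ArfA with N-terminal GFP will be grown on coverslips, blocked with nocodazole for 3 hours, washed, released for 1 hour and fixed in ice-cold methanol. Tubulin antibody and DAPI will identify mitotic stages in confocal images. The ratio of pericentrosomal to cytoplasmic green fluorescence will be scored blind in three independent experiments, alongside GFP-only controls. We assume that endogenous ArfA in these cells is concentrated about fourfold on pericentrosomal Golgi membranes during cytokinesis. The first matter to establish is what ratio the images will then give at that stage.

If the staging were clean and the GFP-only control looked diffuse, what could still give me the wrong ratio? Neither tells me whether the fusion reaches membranes as native ArfA does.

Arf1-family proteins lose their initiator methionine and are myristoylated on glycine 2. That lipid and the adjoining amphipathic helix anchor the GTP-bound protein to the Golgi. With GFP in front, the glycine is internal and cannot be myristoylated. This affects essentially every fusion molecule, and binding to Golgi proteins alone is unlikely to sustain fourfold enrichment. Endogenous ArfA will keep the cells dividing normally, hiding the defect.

I also wonder about nocodazole scattering the Golgi, but microtubules regrow within minutes, and the assumed fourfold enrichment already applies to these cells. Methanol could extract soluble fusion protein and dim the image, but it cannot restore missing targeting.

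I therefore expect a pericentrosomal to cytoplasmic ratio of about 1 during cytokinesis, much like GFP alone, which would wrongly suggest that ArfA is absent from the Golgi. I would move GFP to the C-terminus, confirm Golgi localisation in interphase cells with a marker, and then score division, ideally checking against an antibody to endogenous ArfA.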